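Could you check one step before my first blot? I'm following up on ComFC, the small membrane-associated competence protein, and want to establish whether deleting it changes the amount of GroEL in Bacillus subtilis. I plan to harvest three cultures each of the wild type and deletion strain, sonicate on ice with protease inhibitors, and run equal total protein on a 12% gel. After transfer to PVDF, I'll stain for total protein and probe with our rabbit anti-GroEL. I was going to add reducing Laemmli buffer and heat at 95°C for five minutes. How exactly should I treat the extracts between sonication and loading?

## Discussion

Could heating do harm here? It can aggregate very hydrophobic membrane proteins, and ComFC is associated with the membrane. But which protein is being detected? It is GroEL, a soluble chaperonin with subunits of about 57 kDa. Hot SDS should dissociate it well. How ComFC behaves in the tube does not affect that measurement.

Could the heat induce GroEL? Not in lysed cells sitting in SDS. Could the deletion move GroEL into material that gets spun away? Some might follow aggregates or membranes, but I expect little, and denaturing the whole lysate before spinning keeps it in the sample anyway.

Does the sample buffer affect anything else? Yes, reducing agents disturb the standard BCA assay, and SDS disturbs Bradford. Measuring protein first, as usual, avoids both. Could the rabbit antibody be captured by something besides GroEL? Protein A does that in Staphylococcus aureus, but Bacillus subtilis lacks it.

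I am confident that your planned treatment is suitable. Keep the sonicated extracts on ice, mix them well, and measure protein in an aliquot against standards in the same lysis buffer. Bring all six to the same concentration. Add one volume of 4× reducing Laemmli buffer to three volumes of extract. Heat at 95°C for five minutes, cool to room temperature, and spin for two minutes at full speed in a microcentrifuge. Load equal volumes of the supernatants. GroEL is abundant, so I would start with about 2 to 5 µg per lane.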